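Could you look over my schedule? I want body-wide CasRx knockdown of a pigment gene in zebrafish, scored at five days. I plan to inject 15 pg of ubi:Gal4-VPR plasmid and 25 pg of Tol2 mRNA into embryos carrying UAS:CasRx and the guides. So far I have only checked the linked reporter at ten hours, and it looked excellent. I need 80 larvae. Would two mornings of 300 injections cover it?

Change the driver before booking either morning. Sustained, ubiquitous Gal4-VPR at that dose should leave almost nothing alive by day five, and extra injections would probably just yield a few weak expressers.

Use QF-VPR and move CasRx under QUAS. It has the same activation domain, but its DNA-binding domain is far better tolerated. Thresholds need measuring locally, so try 1, 3, 7.5 and 15 pg with transposase, checking health, fluorescence and pigment loss through day five. Then divide 80 by the usable fraction and add a margin.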